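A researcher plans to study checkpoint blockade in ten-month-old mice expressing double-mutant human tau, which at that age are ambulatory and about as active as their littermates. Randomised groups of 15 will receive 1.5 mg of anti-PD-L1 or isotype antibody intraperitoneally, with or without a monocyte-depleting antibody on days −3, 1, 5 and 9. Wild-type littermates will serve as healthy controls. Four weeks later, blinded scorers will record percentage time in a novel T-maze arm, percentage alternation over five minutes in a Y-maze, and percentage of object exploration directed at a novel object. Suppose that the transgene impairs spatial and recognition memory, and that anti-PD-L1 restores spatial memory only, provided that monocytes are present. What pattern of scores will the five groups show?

Let's sort the tasks first. Novel-arm preference and Y-maze alternation test spatial memory, while novel-object preference tests recognition.

All three need exploration, so could movement differences masquerade as memory? We would need mice to explore so little that their percentages became unreliable, or to change strategy substantially. These animals are about as active as their littermates, each score is a proportion, and testing comes four weeks after anti-PD-L1 and 19 days after the last depleting dose, when acute malaise should have passed. Arm entries and total object exploration can confirm this, but we wouldn't expect distortion.

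Monocytes will have returned by testing, so could the benefit return too? That is unlikely, because depletion covers the main period in which the single dose acts.

We therefore expect wild-type mice to score well on all three tasks. Tau mice given anti-PD-L1 alone should approach them on novel-arm time and alternation, but stay near the 50% chance level for objects. The other three tau groups, given isotype alone, isotype with depletion, or anti-PD-L1 with depletion, should score similarly poorly throughout, with weak novel-arm preference, alternation closer to 50%, and little object preference.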